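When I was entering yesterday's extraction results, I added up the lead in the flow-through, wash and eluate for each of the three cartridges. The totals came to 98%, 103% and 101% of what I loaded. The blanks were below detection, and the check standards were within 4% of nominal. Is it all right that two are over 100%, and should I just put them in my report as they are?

Yes, that is fine, and you should report them as they are. Each total is the sum of three measurements with their own small errors, so when all the lead is accounted for, you expect results on both sides of 100%. Yours are within 3%, which is in line with check standards that were within 4%, and the blanks give no sign of contamination. Capping or rescaling them would only bias the results.

You could write: "Lead mass balances for the three cartridges were 98%, 103% and 101% (mean 101%, standard deviation 2.5%). Blanks were below the detection limit, and check standards were within 4% of nominal."

Call these totals mass balance, and give the percentage in the eluate separately as the extraction recovery, since that shows how well the cartridges captured and released the lead. There is nothing here that needs repeating.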